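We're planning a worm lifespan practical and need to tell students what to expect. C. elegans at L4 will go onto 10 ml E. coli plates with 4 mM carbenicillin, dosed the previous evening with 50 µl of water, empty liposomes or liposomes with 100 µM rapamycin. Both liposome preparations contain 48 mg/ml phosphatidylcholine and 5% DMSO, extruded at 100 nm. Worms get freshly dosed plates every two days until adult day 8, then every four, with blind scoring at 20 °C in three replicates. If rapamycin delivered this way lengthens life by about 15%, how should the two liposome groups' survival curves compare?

A survival curve records when worms stop moving in response to touch, so anything that changes ageing, feeding or infection could shift it. The useful question is what differs between the two liposome groups besides rapamycin.

DMSO can affect worm lifespan, and phosphatidylcholine could act as a nutrient or alter the lawn. However, 50 µl of 5% DMSO spread through 10 ml gives only about 0.025%, well below the tenths of a percent or more usually of concern. The lipid, at 2.4 mg per plate and concentrated near the surface, could plausibly have some effect. Both groups nevertheless receive the same lipid and solvent on the same schedule. If rapamycin did nothing, their curves should overlap, even if both differed from the water curve. To conceal the drug's benefit, the vehicle would have to largely exhaust the same longevity mechanism, and there is no particular reason to expect that when this formulation is assumed to work.

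Progeny could also disguise deaths if young adults were mistaken for the original animals. At 20 °C, however, an egg takes about three days to reach adulthood, so transfers every two days keep the generations apart during reproduction. By adult day 8, self-fertile laying has essentially ended, making the change to four-day transfers reasonable.

Students should expect the rapamycin-liposome curve to lie to the right of the empty-liposome curve, with median survival about 15% longer. As a rough illustration, a control median of 20 days would become about 23 days. Both curves should stay near 100% early on, separate most visibly through the period when most deaths occur, and finally fall to zero, probably a few days later with rapamycin. That gap can be credited to the drug, while the comparison of empty liposomes with water shows any separate vehicle effect.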